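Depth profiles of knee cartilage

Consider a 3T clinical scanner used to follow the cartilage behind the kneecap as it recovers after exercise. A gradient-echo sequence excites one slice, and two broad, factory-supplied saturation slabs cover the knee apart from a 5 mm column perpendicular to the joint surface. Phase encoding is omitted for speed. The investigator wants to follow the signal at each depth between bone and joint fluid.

The column on the screen can be much narrower than the column that produces signal. A slab's edge spreads over a distance roughly proportional to its thickness divided by the pulse's time-bandwidth product. Tissue under that edge still contributes, mixing depths wherever the cartilage curves.

The gap must therefore be calibrated. Centre slabs of thickness T at ±(T + G)/2, where a negative gap G means overlap. Acquire phase-encoded images with the experiment's timing, including one without saturation. Begin at +5 or +6 mm and work downward, proceeding into overlap only while the centre retains enough signal. From about ten averaged cross-column profiles, obtain the half-maximum width, the retained centre signal, and the signal fractions outside the measured and intended widths. Adopt the narrowest setting with adequate temporal SNR, and quote its measured width.

In 7T head imaging, standard slabs realistically give 6–9 mm, with some systems requiring overlap. Those widths may not transfer to a knee protocol. The trade-off does transfer, since closing the gap suppresses the column itself. Approaching 4 mm calls for programming thin, sharp inner bands backed by thick outer bands.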